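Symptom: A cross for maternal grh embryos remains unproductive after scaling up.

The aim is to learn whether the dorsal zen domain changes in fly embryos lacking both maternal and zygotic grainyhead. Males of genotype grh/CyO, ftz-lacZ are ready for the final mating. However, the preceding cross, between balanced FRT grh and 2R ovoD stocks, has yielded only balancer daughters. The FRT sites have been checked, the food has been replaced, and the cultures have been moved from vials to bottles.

An early embryo's supplies reflect the germline that made it. A germline with one copy of ubi-GFP loads all its eggs with fluorescence, while a clone that has become homozygous for the opposite, mutant arm loads none. This lets you find clone embryos without ovoD.

You need that alternative because grh alleles do not survive over the common 2R ovoD chromosome. An insertion in grh is the likely but unconfirmed reason. Further scaling cannot help, and X-ray-induced recombination is a poor substitute because it is suspected of disturbing patterning.

**Rebuild the mothers.** Obtain ubi-GFP on the same arm and FRT as the allele. With FRT42D, mate hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males. Start with larval heat shocks of one to two hours at 37°C on two successive days. Mate the non-balancer virgin daughters to your heterozygous males, which must carry no GFP. Half the clone embryos will then lack zygotic grh as well. A parallel cage with wild-type fathers shows maternal loss alone.

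**Sort before fixing.** Calibrate on fluorescent and nonfluorescent stocks, verify that unshocked mothers give essentially no negative eggs, and hand-pick the negatives. They will be scarce. From a pilot, estimate the negative fraction f and the fraction s recovered at the right stage. For N usable embryos, screen N/(f × s). Probe zen and lacZ together.

**Test the paternal marker.** Half the selected embryos inherit ftz-lacZ, yet very few may stain, possibly because Grh supports ftz expression. Absent stripes therefore do not identify a zygotic null. If the striped share is well below half, validate another marker in this background or state that zygotic genotype is unknown.

**Confirm the phenotype.** Match stages closely and report the variation. Use deficiency-bearing fathers, and also make clones of an independent allele, since changing fathers cannot rule out linked maternal-effect mutations.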